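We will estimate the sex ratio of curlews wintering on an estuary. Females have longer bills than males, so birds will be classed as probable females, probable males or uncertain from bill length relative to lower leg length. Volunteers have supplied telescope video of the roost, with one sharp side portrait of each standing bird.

A curlew can appear side-on while its bill points partly toward the lens. Apparent length shrinks by the cosine of that turn, making females resemble males. We will therefore search every bird's footage, however convincing its portrait, and measure where the bill lies most squarely across the sightline with the leg upright. Since the effect's size in curlews is uncertain, we will tabulate how assignments differ between portraits and selected frames. Birds lacking usable footage will be reported separately, with a warning that their female share is probably understated.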